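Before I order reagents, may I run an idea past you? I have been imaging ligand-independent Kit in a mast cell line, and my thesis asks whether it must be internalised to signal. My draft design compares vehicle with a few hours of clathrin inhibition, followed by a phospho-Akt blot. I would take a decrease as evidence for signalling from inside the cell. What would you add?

I would add a second inhibitor and a measurement of receptor abundance. Under clathrin inhibition alone, active Kit is thought to escape through membrane rafts, and its mature form dwindles in about three hours. That could produce your decrease wherever signalling normally occurs.

Order Pitstop 2 and the raft disruptor filipin. Treat cells for three hours at 37 °C with 50 µM of the former and 1 µg/mL of the latter, started together. Keep your vehicle arm and add one for each compound. Filipin should leave Kit unchanged by itself, but do not drop it, because its target route matters once clathrin is blocked.

From every arm, stain cells to locate Kit and blot lysates to quantify the mature species at around 160 kDa against a loading control. Your phospho-Akt to total Akt ratio speaks to location only when Kit is both at the surface and preserved, and when filipin alone cannot explain the change.

Experience with this combination is uneven, so use your first run to verify that it protects the receptor.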